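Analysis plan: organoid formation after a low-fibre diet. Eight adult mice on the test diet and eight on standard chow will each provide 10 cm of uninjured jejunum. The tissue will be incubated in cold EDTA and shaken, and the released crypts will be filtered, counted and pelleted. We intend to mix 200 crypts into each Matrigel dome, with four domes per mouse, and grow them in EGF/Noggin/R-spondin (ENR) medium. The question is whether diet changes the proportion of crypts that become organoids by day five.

Seeding will proceed by direct embedding. The format would need changing if we were deriving fetal-like spheroids from a collagenase/dispase digest of the adult wall left after crypt release. Those cells often fail when mixed straight into gel. They should be spread in liquid medium on set Matrigel, given an hour to attach, and then covered with more gel. Our material is the EDTA-released crypt fraction, which grows readily in ordinary domes and needs no attachment step.

We will therefore suspend the crypts in cold Matrigel, set the domes at 37°C and add ENR, keeping R-spondin present throughout. Both diet groups will be represented in every preparation session and will share one gel lot.

A scorer blinded to diet will count crypts just after plating and organoids on day five. Formation efficiency is the second count divided by the first. We will average the four domes to obtain one value per mouse, compare diets with Welch's t-test, and report the difference with its 95% confidence interval. Empty domes will be included unless a technical fault is documented.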